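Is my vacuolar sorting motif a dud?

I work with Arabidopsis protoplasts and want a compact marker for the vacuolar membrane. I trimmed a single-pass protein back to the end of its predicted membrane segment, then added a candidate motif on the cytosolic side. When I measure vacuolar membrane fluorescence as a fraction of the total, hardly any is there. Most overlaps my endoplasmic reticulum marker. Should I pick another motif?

Another motif could fail for the same reason. Your trim may have removed a lysine or arginine that secures the helix's cytosolic end, and leaving the endoplasmic reticulum can require both that residue and a motif.

Check the native protein. If the residue was lost, reinstate it in versions with and without your motif, and image these beside the matching versions lacking it. If only the combination escapes, suspect the junction. This idea comes from one animal receptor, so it needs testing in plants. If the basic flank is already present, investigate other folding or export faults.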